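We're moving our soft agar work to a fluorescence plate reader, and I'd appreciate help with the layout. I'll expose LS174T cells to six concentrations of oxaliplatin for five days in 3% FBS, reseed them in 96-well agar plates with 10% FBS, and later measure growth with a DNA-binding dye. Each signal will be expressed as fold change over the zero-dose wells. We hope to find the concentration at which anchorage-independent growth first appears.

Reserve a column for untreated cells precultured in 10% FBS. Your whole curve is divided by the zero-dose signal, and that signal may be unusually low. LS174T grows in agar following culture in 10% FBS but poorly following about five days in 3%, despite the serum in the agar. This has yet to be confirmed systematically, and the extra column will test it in your hands. A plate reader registers poor growth just as a colony count does, so a dose that only preserves ordinary growth could show a large fold increase.

Keep the 3% zero-dose wells, which give the drug's effect under your dosing conditions. Use one harvest procedure throughout, seed 5,000 viable cells per well, and subtract cell-free agar blanks. Before adding dye, check under the microscope that the 10% control has formed colonies, which should take 10 to 20 days.

If both untreated groups grow similarly, normalize as planned. If the 3% group grows less, keep both controls and run the doses in 10% FBS too. Call a concentration a gain over normal growth only where that series exceeds its own untreated control.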